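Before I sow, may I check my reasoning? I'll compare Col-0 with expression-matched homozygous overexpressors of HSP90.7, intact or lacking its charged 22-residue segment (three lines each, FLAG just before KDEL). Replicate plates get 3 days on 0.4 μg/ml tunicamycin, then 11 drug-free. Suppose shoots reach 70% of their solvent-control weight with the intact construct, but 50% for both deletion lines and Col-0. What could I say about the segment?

The comparison asks whether extra HSP90.7 still improves recovery from tunicamycin when the segment is missing. Normalising each line to its solvent control accounts for baseline size, while three expression-matched lines per construct make insertion position and dosage unlikely explanations.

One possible concern is that FLAG next to KDEL disturbs retention or chaperone function. However, KDEL remains at the extreme C terminus, where its receptor needs it, and both constructs carry the same tag. The intact tagged protein also raises relative shoot weight from 50% to 70%, so it evidently works. To create the difference, the tag would have to disable only the deletion protein, and nothing here suggests that.

A second possibility is that the deletion destabilises the protein. It would need to remove nearly all the useful extra chaperone to bring the plants back to the Col-0 level. Matching expression by FLAG immunoblot excludes a loss of abundance, and highly charged stretches are usually exposed and flexible, making wholesale misfolding less likely. A subtler conformational effect would be one way in which the segment matters.

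The supposed result would therefore support the conclusion that the charged segment is required for the extra tunicamycin tolerance conferred by HSP90.7 overexpression, measured as shoot growth after this exposure and recovery. The deletion lines gain no detectable benefit and are no more sensitive than Col-0. Because endogenous HSP90.7 remains present, the claim concerns the added protection, and leaves open whether the segment is needed for general chaperone activity or normal development. The sowing can go ahead as planned.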